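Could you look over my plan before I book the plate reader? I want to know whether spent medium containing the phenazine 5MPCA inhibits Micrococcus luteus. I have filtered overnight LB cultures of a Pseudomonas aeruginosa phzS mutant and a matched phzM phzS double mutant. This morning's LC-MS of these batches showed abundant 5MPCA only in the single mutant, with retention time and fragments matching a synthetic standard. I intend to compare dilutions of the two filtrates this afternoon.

Go ahead with the filtrates you have. The usual worry is that disrupting phzS can leave overnight supernatant with little 5MPCA, so an assay based on genotype alone may never expose the target to it. The remedy then is E. coli expressing phzA-G, phzM and a late-frameshifted phzS, grown at 30 °C under selection, with 5 mM dithiothreitol added to the filtrate to raise activity. However, labs get mixed results, which is why each batch deserves a check. You have identified the compound in the very material you will use, so you need no new producer.

Make twofold dilutions of both filtrates, starting as concentrated as you can. Inoculate equally, include untreated and uninoculated wells, and follow growth with good aeration. Compare the filtrates at each dilution, since the double mutant helps account for depleted nutrients and other secreted products. Repeat with independent cultures, checking those by LC-MS too. Report any difference as an effect of medium containing 5MPCA and its spontaneous derivatives.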